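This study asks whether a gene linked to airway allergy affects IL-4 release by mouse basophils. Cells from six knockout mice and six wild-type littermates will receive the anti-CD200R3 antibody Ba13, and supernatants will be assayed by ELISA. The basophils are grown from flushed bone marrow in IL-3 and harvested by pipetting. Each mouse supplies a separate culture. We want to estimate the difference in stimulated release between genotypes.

The choice of stimulus would need revisiting for unsorted, enzyme-digested lung. There, Ba13 at 1 µg/mL can leave cytokines at control levels even though the basophils are responsive, and anti-FcεRIα (MAR-1) at 1 µg/mL for 3 hours is preferable. Our cells come from marrow culture and encounter neither lung tissue nor digestive enzymes. Ba13 is an established activator of such cells, so we will use it as planned.

1. We will measure viability and basophil frequency in every culture by flow cytometry, then plate equal numbers of live basophils. This prevents a growth difference from passing as a secretion difference.
2. Each culture will have triplicate Ba13, isotype and medium-only wells. Both genotypes will share plates and receive the laboratory's usual dose and incubation time.
3. We will pellet the cells, collect the supernatants and read IL-4 against a standard curve on each ELISA plate. Samples above the range will be diluted and rerun.
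4. We will confirm that Ba13 raises IL-4 above isotype in wild-type cultures. Reports on the lung problem are mixed across laboratories, and this routine control lets anyone running the assay check the antibody in their own preparation.
5. For each mouse, we will calculate induced release as mean IL-4 in Ba13 wells minus mean IL-4 in isotype wells. Basal release will be reported separately.
6. We will compare genotypes with Welch's t-test, treating the mouse as the experimental unit, and report the mean difference with its 95% confidence interval and all individual values.

Provided the controls behave, a lower value in knockout cultures will be read as reduced CD200R3-triggered IL-4 release from marrow-derived basophils. No replacement stimulus is needed to support that conclusion.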